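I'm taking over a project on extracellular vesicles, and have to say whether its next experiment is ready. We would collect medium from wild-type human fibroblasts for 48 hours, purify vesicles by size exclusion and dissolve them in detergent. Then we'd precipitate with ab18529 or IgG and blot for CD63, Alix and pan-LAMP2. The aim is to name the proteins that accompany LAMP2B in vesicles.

Reading it through, I see that selecting the isoform is left to one step, and nothing afterwards checks the selection. A detector that sees a whole family can't reveal that the wrong member was captured. Any passengers on that member get booked to the intended one.

In cell lysate, ab18529 recovers plenty of LAMP2A, and LAMP2A associates with the very two proteins we mean to probe. Similarity between the tails is the probable reason, though the isoforms might also associate. Our pan-LAMP2 blot would show them at the same position, and we'd take faint CD63 and Alix bands as evidence of a LAMP2B complex. I don't know how much LAMP2A these vesicles carry, so I can only suspect that the problem transfers.

I'll hold the full run for a pilot. Equal portions of vesicle lysate will go to ab18529, anti-LAMP2A ab18528 and IgG, and I'll probe input and eluates with both isoform antibodies. If LAMP2A turns up in the ab18529 eluate, I'll need vesicles from cells disrupted only at exon 9A. That knockout could change vesicle contents, so I'll first confirm LAMP2B, CD63 and Alix in the input. A true LAMP2B partner should still precipitate from those vesicles, and fail to from vesicles lacking LAMP2B.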